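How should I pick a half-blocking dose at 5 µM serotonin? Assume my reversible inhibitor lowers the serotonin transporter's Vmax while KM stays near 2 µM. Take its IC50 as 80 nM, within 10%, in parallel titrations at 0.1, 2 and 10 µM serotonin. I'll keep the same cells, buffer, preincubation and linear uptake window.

Predicting potency at an untested substrate level calls for some thought, since substrate changes which forms of a protein are available. Serotonin builds up inward-facing transporter, and a compound that prefers this form grows stronger even when its KM effect is too small to detect.

Such a preference would reveal itself as an IC50 that declines with rising serotonin. Yours holds steady, within narrow limits, from far below KM to well above it. That is the direct evidence needed to treat inhibition as purely noncompetitive, and 5 µM lies inside the range covered, under identical conditions. Use 80 nM, with no substrate correction.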